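## Acid can reduce diacetylene polymerization

In at least one glutamate-bearing peptide amphiphile with a diacetylene tail, UV polymerization in water is strong at pH 7, clearly weaker at pH 5 and minimal at pH 9. Acid often gels negatively charged amphiphiles, so lowering the pH can look like a route to a stronger material. Yet irradiated composites of this peptide and cross-linked PEG are about half as stiff at pH 5 as at pH 7, and a tenth as stiff at pH 9.

One unproven possibility is that acid drives stronger assembly, in a packing that reacts poorly. The peptide could instead be clumping or precipitating. The loss in acid does not show that gelation itself hinders the reaction.

## Irradiate at pH 7

By default, adjust every component to pH 7 before mixing. One workable composite uses this peptide, VVAAEEE with a 10,12-pentacosadiynoic acid tail, at 50 mM in 10% (w/v) 20 kDa 8-arm PEG-DBCO. Cross-link with a lysine-bearing diazide peptide (40 mM total azide), then irradiate at 365 nm for 45 minutes. This does not prevent later softening: a day in PBS cuts stiffness to about a quarter.

Dissolving the amphiphile in salt-free water and skipping any peptide gelation step is workable, though not known to be better than gelling it with salt. Such solutions reportedly pipette easily before UV but poorly afterwards, so mix first. Calcium-set alginate containing the peptide still stiffens severalfold under UV, but whether calcium reduces polymerization is unproven.

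## Check a new sequence or salt

Some closely related sequences barely polymerize even at pH 7, and the best pH could vary with sequence.

Prepare 5 mM samples at pH 5, 7 and 9, plus a pH 7 sample with any salt you need. Give each 15 minutes of identical UV and compare the gain in absorbance integrated from 400 to 700 nm. If any is cloudy, dilute all equally and repeat. If salt-free pH 7 gains most, keep it and try adding any salt after irradiation. If another condition gives a clear gain at least as large, you can use that condition.

## Choose the final gel by stiffness

Across sequences in the same PEG matrix, faster polymerization generally goes with greater stiffening. This does not hold across cross-linkers. With this negatively charged peptide, a cationic linker gives slightly slower polymerization than neutral or anionic ones, yet the irradiated gels are five to ten times stiffer. Start at pH 7, shortlist by absorbance, and choose by measuring the modulus before and after UV in your real matrix.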